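The dye FastAct lights up the moving protrusions of Lokiarchaeum, an archaeal microbe. Its relative SiR-actin, developed for cells like ours, barely stains them, probably because it binds this divergent actin poorly. Use only that dye, and you'd overlook the actin.

Similarly, an antiserum against a protein's tail can go blind once you attach a tag there, possibly because it needs the free end. The band disappears from your blot while the protein remains. Both tools know just one version of their target.

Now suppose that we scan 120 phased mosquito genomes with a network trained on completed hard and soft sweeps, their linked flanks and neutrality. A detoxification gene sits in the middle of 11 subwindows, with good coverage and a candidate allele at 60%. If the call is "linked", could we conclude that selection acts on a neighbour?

Ask which version our tool knows, because unfamiliar versions can escape it. The completed sweep is our familiar actin or untagged protein, and a sweep at 60% is the variant. We might dismiss the right gene.

The particular error is something you have to be told: partial hard sweeps can land mostly in linked classes, and rarely in soft, probably because they look like the shoulders of finished sweeps.

Not every lab finds this, so feed your network simulated, centred partial sweeps. Then retrain, adding partial hard, partial soft and their two linked classes, with 2,000 simulations per class and final frequencies of 0.20 to 0.99. On held-out simulations, look for most partial hard sweeps recovered and little accuracy lost elsewhere. Then classify your gene again.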